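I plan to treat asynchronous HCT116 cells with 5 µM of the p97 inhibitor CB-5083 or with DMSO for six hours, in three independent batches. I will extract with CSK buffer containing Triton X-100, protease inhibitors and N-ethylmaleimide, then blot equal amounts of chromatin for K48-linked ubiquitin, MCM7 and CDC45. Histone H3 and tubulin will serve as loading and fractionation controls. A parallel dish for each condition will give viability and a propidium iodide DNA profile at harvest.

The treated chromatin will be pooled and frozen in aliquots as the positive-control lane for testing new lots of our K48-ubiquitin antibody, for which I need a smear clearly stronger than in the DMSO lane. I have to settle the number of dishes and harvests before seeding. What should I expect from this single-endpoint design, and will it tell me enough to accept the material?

The material only has to give a clearly stronger K48 smear than DMSO. Since p97 extracts many ubiquitylated proteins from chromatin, blocking it should leave those conjugates behind, and 5 µM CB-5083 for six hours should be ample in HCT116. I am quite confident of a stronger high molecular weight smear.

Asynchronous cells would be a limitation if I wanted to study replisome unloading. Only some will terminate replication during treatment, and six hours could shift the cell cycle, so MCM7 and CDC45 may change little or ambiguously. But the smear comes from many substrates across the cycle and does not depend on either protein. Likewise, one endpoint cannot separate direct retention from secondary proteotoxic stress, yet conjugates arising either way are valid antigen for testing an antibody lot.

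Losing the chains during extraction would matter, but N-ethylmaleimide is there to inhibit most deubiquitylases. H3 will reveal unequal loading, tubulin will reveal soluble carryover, and the parallel dishes will show whether I am harvesting mostly dying cells, which seems unlikely this early. Three batches will show whether the contrast repeats. A time course might find a somewhat stronger signal, but it would not change whether this material is usable.

I will go ahead as designed, with one harvest at six hours per batch. That means two extraction dishes and two parallel dishes each time, or twelve dishes over three harvests. I will pool and aliquot the treated batches whose smear clearly exceeds that of their matched DMSO lane, with comparable H3 and little tubulin.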